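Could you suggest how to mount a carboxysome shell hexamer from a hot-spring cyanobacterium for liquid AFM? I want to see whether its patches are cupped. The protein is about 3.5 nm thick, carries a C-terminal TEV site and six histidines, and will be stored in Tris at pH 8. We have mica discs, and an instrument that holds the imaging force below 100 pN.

Most people would worry about the tip squashing the patches, but your force control is in the range normally used for delicate protein layers.

There is also a force from underneath, which no setpoint controls. Anything thin and loosely connected can be pulled into the outline of whatever it adheres to, so choosing the attachment partly chooses the shape. If you cut at the TEV site to get a more native protein, it might no longer bind mica. Adding magnesium and extra protein can restore binding but yield flat sheets, probably through close contact with the surface. You might then report no cupping in a protein that is capable of it.

So leave the histidines, linker and TEV site in place, to serve as a flexible anchor. Exchange the Tris for MES or phosphate at pH 6.5, with no divalent cations. The mild acidity helps charge the tag, and extended curved assemblies of a carboxysome protein can depend on phosphates or sulfonates being present.

Apply 50–100 ng to freshly cleaved mica and rescan over the next hour, aiming for islands with bare surface between them. If it stays empty, go to pH 6.0 or add slightly more protein. Then draw cross-sections through single patches. A tethered layer of your protein should stand roughly 4–5 nm above the mica, and any cupping should appear as rims raised by much less than one protein thickness.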